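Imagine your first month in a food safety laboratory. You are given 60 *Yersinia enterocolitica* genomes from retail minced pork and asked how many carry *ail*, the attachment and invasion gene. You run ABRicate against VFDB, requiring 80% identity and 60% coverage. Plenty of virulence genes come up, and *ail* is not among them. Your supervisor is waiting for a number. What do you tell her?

Tell her that carriage is undetermined. This search can miss every carrier in this species, probably because its reference gene is too different. It still finds other genes, and it finds *ail* in *Y. pseudotuberculosis*, so neither validates your zero. Database versions may differ, so test yours by running a known *ail*-positive *Y. enterocolitica* with identical settings. If that fails, your negatives tell you nothing. Then annotate your genomes with Bakta and align the candidates to this species' own *ail*, excluding lookalikes such as OmpX. Now you can give her a number.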